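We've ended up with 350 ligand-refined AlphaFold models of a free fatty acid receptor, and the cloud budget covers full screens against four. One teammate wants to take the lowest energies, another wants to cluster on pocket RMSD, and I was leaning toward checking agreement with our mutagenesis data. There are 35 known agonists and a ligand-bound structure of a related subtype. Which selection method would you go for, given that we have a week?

I'd select on retrospective enrichment, meaning how well each model ranks your 35 agonists above decoys, then use clustering and mutagenesis to choose among the best. Energy is only good for a rough shortlist, and clustering alone gives variety with no evidence that any of it is useful.

Spend the first day preparing the agonists and about 50 property-matched decoys each, plus any known inactives. Match charge carefully, since most agonists of these receptors are carboxylates and a model could otherwise win just by recognizing acids. Hold back roughly a third of the agonists by scaffold, and exclude any used in refinement from the evaluation.

Docking everything into all 350 models means about 625,000 dockings. If that's too expensive, dock just the selection agonists first and keep the 50 or so models that accommodate most of them. To cut further, cluster the refined complexes on interaction fingerprints, starting at a Jaccard distance of 0.6, and keep each cluster's best scorer, including singletons. Don't filter on the refinement ligand's pose. You screen against the empty pocket, so one shaped around a flipped pose or a missing canonical contact can sometimes enrich best. On days two to four, rank the models by adjusted logAUC using your production settings. Bootstrap the results and treat small differences as ties, since EF1% in particular is noisy with so few actives.

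On day five, inspect the best 15 to 20. To break ties, check whether the docked agonists' acids reach their expected anchoring residues and contacts fit your mutagenesis, favouring mutants with normal surface expression. Compare with the related structure only if the site is shared, because this family has several binding sites, and don't reject a model that enriches well for a mismatch alone. Cluster the survivors on pocket side-chain RMSD, pick four that recover complementary chemotypes, and test them once on the held-out set, leaving a day spare.

If nothing enriches convincingly, or your agonists are all one series, let mutagenesis agreement and pocket diversity decide. In that case, pilot a small slice of the library before committing the budget.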